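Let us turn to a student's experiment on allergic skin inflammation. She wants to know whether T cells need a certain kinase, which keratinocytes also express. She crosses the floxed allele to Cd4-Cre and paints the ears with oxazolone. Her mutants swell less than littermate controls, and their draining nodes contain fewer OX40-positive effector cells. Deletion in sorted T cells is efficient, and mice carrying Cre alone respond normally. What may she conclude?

She may conclude that the kinase is needed in the T cell lineage for a full response. You would hesitate if she had used the OX40-Cre knock-in, which also recombines across healthy epidermis and hair follicles. She would then need chimeras or T cell transfers into Cre-negative animals. But look at her driver. It is Cd4-Cre, which is not known for epidermal activity, and OX40 is merely a marker she stained. Her littermate comparison stands. She should analyze swelling per mouse and check thymic development as usual, because Cd4-Cre deletes early.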